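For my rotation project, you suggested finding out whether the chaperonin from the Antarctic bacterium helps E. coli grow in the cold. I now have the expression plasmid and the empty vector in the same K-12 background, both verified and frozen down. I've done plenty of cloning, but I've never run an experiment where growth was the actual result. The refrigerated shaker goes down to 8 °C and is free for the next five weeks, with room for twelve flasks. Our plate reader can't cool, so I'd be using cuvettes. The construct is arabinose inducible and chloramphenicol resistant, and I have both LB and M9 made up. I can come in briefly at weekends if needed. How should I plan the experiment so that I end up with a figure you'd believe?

Aim for growth curves from two independent runs, each with twelve flasks: both strains, with and without arabinose, from three separate colonies each. I'd believe an advantage that depends on induction and repeats.

Use week one for a pilot at 10 °C in LB with chloramphenicol, since M9 will be painfully slow. Try 0, 0.02 and 0.2% arabinose, and check for soluble chaperonin on a gel. Choose the lowest dose giving clear expression. If both strains grow comfortably, drop to 8 °C, near E. coli's lower limit.

For each main run, grow precultures to mid-log at 25 °C, inducing the appropriate halves for the last two hours so the protein is already present. Dilute to OD600 0.05 in 50 ml of matching prechilled medium in 250 ml flasks, and shake at 200 rpm in randomised positions.

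Allow ten to twelve days, reading 1 ml twice each weekday and once daily at weekends. Cold cuvettes fog, so wipe them just before reading. Plate for viable counts at the start and end, because cold cells can filament and raise OD without dividing.

Plot every flask on a log OD axis, with growth rates alongside. Add a one-day comparison at 30 °C to show whether the benefit is specific to cold. With expression confirmed, even overlapping curves are a credible result.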